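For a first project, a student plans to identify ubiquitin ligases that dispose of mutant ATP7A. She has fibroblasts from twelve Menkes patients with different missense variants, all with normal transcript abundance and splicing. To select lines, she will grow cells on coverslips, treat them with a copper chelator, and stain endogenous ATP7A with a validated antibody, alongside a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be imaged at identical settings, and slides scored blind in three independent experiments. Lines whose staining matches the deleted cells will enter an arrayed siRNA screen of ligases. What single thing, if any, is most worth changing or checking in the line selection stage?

The screen needs lines in which ATP7A is made and then destroyed, so the issue is whether staining like the deleted cells identifies them. Normal transcript abundance and splicing dispose of the main RNA explanations. The validated antibody and deleted control define background, while identical settings, blinding and three repeats cover most scoring problems. A missense change could disrupt the epitope, but that should affect few lines and is apparent from the variant positions.

The more serious difficulty is that healthy and mutant cells can differ in where the protein sits as well as how much there is. Copper chelation concentrates normal ATP7A in the trans-Golgi network, giving a compact, bright reference signal. A misfolded variant retained in the endoplasmic reticulum, or one that fails to return from the cell surface, will not be gathered there. The same amount of protein spread across a large, flat fibroblast could be many times dimmer per pixel. Endogenous ATP7A is not abundant, so at settings suited to the healthy Golgi signal, that haze could be indistinguishable from the deleted cells. The Golgi marker shows where to look, but cannot reveal protein that has dispersed below background, and blind repeats would reproduce the same mistake.

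Some retained variants will indeed be degraded, but others may be stable. Those would enter the screen with little degradation to block, and she could spend months on an uninformative negative result.

The change most worth making is to select lines by total ATP7A on an immunoblot of whole-cell lysates, with healthy and deleted cells alongside, under the copper conditions planned for the screen. Use a strong detergent extraction without boiling, since this membrane protein can aggregate. Take forward the lines with clearly reduced protein, because staining alone carries a substantial risk of mistaking mislocalisation for disposal.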